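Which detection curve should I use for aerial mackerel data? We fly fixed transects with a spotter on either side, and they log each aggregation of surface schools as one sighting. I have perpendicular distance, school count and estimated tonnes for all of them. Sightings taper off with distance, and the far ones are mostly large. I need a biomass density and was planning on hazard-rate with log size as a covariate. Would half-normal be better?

You may not need either. Your spotters decide what counts as one aggregation, and they may carve up those near the track while calling a distant spread a single sighting. That produces your pattern even if distance costs you no fish. Both curves could fit nicely and still compensate for mackerel that are already in your spreadsheet. Log size won't prevent it.

To find out, cut distance into equal bins and plot the **sum of schools and sum of tonnes** in each, overall and per year. Use individual school positions if you have them. Relabelling aggregations preserves those sums, whereas missing fish lowers them. Bootstrap by transect, because one enormous distant aggregation can disguise a real drop.

If the sums form a plateau, call its outer edge w and use a strip transect: density = tonnes within w / (2 × w × distance searched). Take w from your own plots and check that narrower choices agree. If the sums taper too, trim the strip or fit your curve to individual schools, with school tonnage as a covariate.

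Report a relative index. A plateau doesn't show that you saw everything, and the approach lacks validation against true abundance.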